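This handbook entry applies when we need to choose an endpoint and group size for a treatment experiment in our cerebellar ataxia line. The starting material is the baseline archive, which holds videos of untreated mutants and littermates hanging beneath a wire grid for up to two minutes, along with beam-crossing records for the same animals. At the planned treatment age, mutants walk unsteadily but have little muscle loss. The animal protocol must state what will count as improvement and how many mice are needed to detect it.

Settle which direction means recovery before calculating anything. Capable mice climb about and sometimes hang by their forelimbs, while ataxic mice tend to keep their hindpaws attached. An endpoint of "fewer paws off the grid" could therefore make an effective treatment look harmful.

1. Code the videos so that knowledge of genotype cannot influence the scorer.
2. Count hindlimb releases, in which the hindpaws leave the wire while the forepaws hold. Provisionally define an increase as improvement, since giving up support probably requires ability. Never include these events in an error total.
3. Tally obvious missed grasps and grip losses leading straight to a fall separately, so that accidents earn no credit. Keep forelimb releases apart too, because their direction is unknown.
4. Count immobility episodes and sum their duration, defining a decrease as improvement. Try a minimum of 1 s and fix it on coded pilot videos. Ataxic pauses are brief, and a 3 s minimum could remove many.
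5. Record latency to fall and the number reaching the cutoff. If both genotypes hang for nearly the full period, latency leaves little room to show benefit.
6. Divide counts and immobile time by hanging time when durations differ, because an early fall shortens observation.
7. Calculate Spearman correlations with beam performance within each genotype, since pooling can create an association. If releases accompany more missteps or early falls, reconsider them as failures.
8. Base the power calculation on a measure that passes this check, using its baseline variability and the smallest worthwhile shift toward littermate values.

The evidence for this scoring is limited to one model at one age, and releases have not been shown to be voluntary, so step 7 is required. Fatigue and reduced exploration can also affect the scores. If mice become markedly weak during treatment, dangling may indicate impairment and latency may serve better.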